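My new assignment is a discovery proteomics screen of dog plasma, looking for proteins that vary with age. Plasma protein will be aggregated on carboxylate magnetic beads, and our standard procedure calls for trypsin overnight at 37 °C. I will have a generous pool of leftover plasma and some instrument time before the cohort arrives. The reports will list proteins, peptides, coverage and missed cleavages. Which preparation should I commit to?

I should run a rapid trypsin protocol beside our standard digest on replicate aliquots of the pool, at equal protein input, before committing.

It deserves a try because, for cultured cells extracted with butanol/acetonitrile onto plain silica, it identifies about 25–30% more proteins than overnight digestion at room temperature. That is known from one cell line. It isn't established for plasma, carboxylate beads or a 37 °C comparator, and I have all three.

I'll copy the protocol whole, since nobody knows which ingredient matters. Beads carrying 100 µg of protein go into 100 µL of the supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide. I'll add heat-stable rapid trypsin at 1:25 and shake at 1,000 rpm and 60 °C for an hour. The recovered supernatant gets 50 µL of 2.5% trifluoroacetic acid before desalting.

Picking the fewest missed cleavages would be tempting, but that figure ignores every protein I fail to detect. I'll switch if identifications and coverage rise beyond replicate scatter. If they're similar, I'll choose on time and cost.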